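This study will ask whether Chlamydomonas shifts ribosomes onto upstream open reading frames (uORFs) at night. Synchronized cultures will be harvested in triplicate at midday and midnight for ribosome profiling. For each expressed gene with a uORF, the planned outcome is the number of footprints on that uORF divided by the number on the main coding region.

Libraries will span about 20–38 nt. In Arabidopsis and maize, the standard 27–36 nt cut removes short footprints that can cluster near start codons, probably lowering uORF ratios, if only modestly. Those footprints are usually a minority, with proportions differing among labs, and their importance in our alga needs testing.

We will therefore compute each replicate's ratios from raw, in-frame counts twice, using all footprints and using 27–36 nt reads alone. A reproducible shift that changes the day–night interpretation will commit us to the wide cut. Failing that, we will publish the ratios with their size window.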